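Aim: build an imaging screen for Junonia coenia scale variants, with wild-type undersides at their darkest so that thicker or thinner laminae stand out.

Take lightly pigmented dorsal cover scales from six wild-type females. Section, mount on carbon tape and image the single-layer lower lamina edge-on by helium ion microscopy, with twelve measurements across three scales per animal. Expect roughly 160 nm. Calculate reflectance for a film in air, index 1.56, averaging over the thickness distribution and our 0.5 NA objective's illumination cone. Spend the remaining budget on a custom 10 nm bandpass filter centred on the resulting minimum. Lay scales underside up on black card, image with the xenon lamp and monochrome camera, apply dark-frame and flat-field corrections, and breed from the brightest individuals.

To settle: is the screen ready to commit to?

A film in air reflects least when twice its optical thickness equals a whole number of wavelengths. For 160 nm and an index of 1.56, the visible minimum lies near 500 nm, shifting to roughly 485 nm over the objective's cone. The calculation already includes that shift and the thickness spread. Both thicker and thinner laminae brighten away from the minimum, which suits the aim, although the brightest animals may include both kinds.

Pigment and the upper scale structures are lesser concerns. Light pigmentation and underside illumination let the lower lamina dominate, while black card suppresses returning light. Residual scattering will raise the dark level somewhat. A xenon lamp supplies adequate blue-green light, and the camera corrections handle uneven illumination.

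The more serious risk is the absolute accuracy of the predicted wavelength. Each nanometre of thickness error moves the minimum by about 3 nm. An oblique cut, a deformed edge, uncertain boundaries or magnification error could plausibly bias thickness by roughly 5%, moving the prediction by about 25 nm. The assumed index adds further uncertainty. Repeated measurements do not remove shared bias, and nothing in the plan compares the model with light actually reflected by these scales.

The minimum is broad, so wild type would still look fairly dark, but the ranking of variants would suffer. If the filter matched a lamina 8 nm thicker than the true mean, a variant 8 nm thicker would appear darker than wild type, and one 16 nm thicker would look normal. Selection would silently favour thinner laminae, with no budget left to replace the filter.

The screen is not quite ready to commit to. Before ordering, measure reflectance spectra from intact wild-type scales, underside up on black card through the same objective, and centre the filter on the observed minimum. The principle is very likely sound, and the calculation may prove close, but the chance of a consequential offset is substantial enough to warrant this one check.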